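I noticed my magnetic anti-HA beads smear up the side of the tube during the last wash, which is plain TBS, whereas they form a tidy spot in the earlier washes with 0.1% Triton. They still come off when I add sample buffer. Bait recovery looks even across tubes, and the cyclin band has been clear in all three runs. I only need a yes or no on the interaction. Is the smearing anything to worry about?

No, that's normal. Detergent keeps magnetic beads from clinging to the plastic, so they often smear in plain TBS. With even bait recovery and a clear cyclin band in three runs, you have your yes, provided the cyclin is absent or much weaker in your control without HA bait.

You can carry on as you are, just running the sample buffer over the smear to collect it all. If you'd like a tidier spot, keep 0.02 to 0.1% Triton in the last wash, which won't affect the blot. Detergent-free washes mainly matter for mass spectrometry, where low-binding tubes help with the sticking.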